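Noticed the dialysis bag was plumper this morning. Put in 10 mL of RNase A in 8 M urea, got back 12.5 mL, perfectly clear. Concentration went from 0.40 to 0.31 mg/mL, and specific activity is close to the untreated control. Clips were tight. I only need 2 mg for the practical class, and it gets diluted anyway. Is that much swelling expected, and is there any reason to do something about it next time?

Yes, 25% swelling is normal, and there's nothing to fix. The 8 M urea draws water into the bag faster than the urea can escape. You started with 4.0 mg and recovered about 3.9 mg, or 97%, so the lower concentration is almost entirely dilution. With activity close to the control, you have nearly twice what the class needs.

Your 2 mg is about 6.5 mL. Work out the class dilution from 0.31 mg/mL and freeze the remainder in aliquots as spares. Next time, just leave enough slack in the tubing for about 50% extra volume, so the swelling can't strain the bag or push off a clip.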